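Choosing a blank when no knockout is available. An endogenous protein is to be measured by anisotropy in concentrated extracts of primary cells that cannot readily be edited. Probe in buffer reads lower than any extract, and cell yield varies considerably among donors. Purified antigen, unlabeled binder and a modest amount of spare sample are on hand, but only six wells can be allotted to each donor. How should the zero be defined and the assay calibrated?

Define zero separately for each donor as extract plus probe plus excess unlabeled binder. This blocks specific binding while preserving that extract's viscosity and nonspecific binding, which buffer cannot reproduce. Start with at least a 100-fold excess over probe, also well above the Kd and expected target concentration, and add it 20 to 30 minutes before the probe. Confirm on spare extract that tripling it lowers the reading no further.

Subtraction cannot restore lost range, though. DNA and RNA left in clear extracts can raise the zero, possibly through viscosity, particularly with freeze-thaw lysis and long-lifetime dyes. Before calibrating, incubate spare extract with and without a Benzonase-type nuclease (5 mM MgCl2, no EDTA, 90 minutes at 37 °C, or colder for unstable targets), then spin. If digestion lowers the blocked reading and the target stays intact and soluble by immunoblot, digest every extract identically, including the calibration pool.

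I'd allot two wells to extract plus probe, two to the blocked zero, one to extract without probe, and one to extract plus probe and a known, midrange antigen spike. Subtract the no-probe intensities from each polarization channel before calculating anisotropy. The signal is then the unblocked minus the blocked value, and the spike checks recovery for that donor.

Because yields vary, bring all extracts to the same total protein concentration, chosen so that low-yield donors can reach it, and report target per milligram. Keep the probe fixed, near or somewhat below its Kd if brightness allows.

For calibration, pool the spare extract, deplete the target with bead-immobilized binder, and add purified antigen over 8 to 10 concentrations through saturation. Check that blocked and unblocked depleted pool read alike, and that added antigen is recovered, since leached binder would compete. Fit a binding curve that allows for probe depletion. If there is too little material to deplete, use standard addition in the untreated pool and fit its endogenous concentration as an unknown. Blocked extract won't serve for standards, because it also blocks the added antigen.

Recovery of roughly 80 to 120% supports using the shared curve. For donors outside that range, dilute and repeat, or flag the result as approximate. Finally, competition also removes any cross-reactive binding at the same site, so compare a few donors by immunoblot with an independent antibody.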